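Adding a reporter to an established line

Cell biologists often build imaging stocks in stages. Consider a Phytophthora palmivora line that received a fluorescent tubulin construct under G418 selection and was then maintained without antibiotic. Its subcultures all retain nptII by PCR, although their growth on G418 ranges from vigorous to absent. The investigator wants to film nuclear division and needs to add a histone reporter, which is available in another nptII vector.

Retained marker DNA need not force a change of vector. In P. sojae, fresh nptII confers resistance even when the resident copy is completely silent. Incomplete silencing, however, yields abundant false transformants. Therefore, choose a subculture with no growth on G418 and no nptII transcript by controlled RT-PCR. Its protoplasts, given no DNA, must regenerate on plain medium and produce nothing under selection. Only then introduce the reporter. Support comes from one P. sojae strain, selected at 50 μg/ml, so in another species establish the dose and genotype the first colonies to validate the approach.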